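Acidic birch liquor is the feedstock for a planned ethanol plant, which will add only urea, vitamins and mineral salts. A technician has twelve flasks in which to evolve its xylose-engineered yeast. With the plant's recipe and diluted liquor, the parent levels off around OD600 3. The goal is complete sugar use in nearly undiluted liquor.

Why not use the plant's recipe everywhere? Cultures may stall before xylose, which is consumed last, and so become tolerant without improving at using it.

What should the technician set up? About eight flasks should receive 10 g/L yeast extract to carry growth through xylose. All should restart at no more than OD600 0.1, as heavy inocula survive without adapting. Support is limited, so he should compare leftover xylose between regimes.

How is the winner chosen? He should pick the isolate leaving least xylose in concentrated liquor with the plant's recipe, because only some will manage without extract.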